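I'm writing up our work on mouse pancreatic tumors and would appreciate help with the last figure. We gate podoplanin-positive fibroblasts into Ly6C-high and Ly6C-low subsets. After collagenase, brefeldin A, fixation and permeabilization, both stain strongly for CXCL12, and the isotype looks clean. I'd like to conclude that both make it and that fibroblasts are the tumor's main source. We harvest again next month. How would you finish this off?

Stain part of each new sample for CXCL12 while the cells are still intact and cold. That shows how much of your signal sits outside them. CXCL12 attaches to receptors and heparan sulfate, and your present stain counts this coating along with the internal pool. Even after collagenase, it can account for over half of a subset's brightness. Brefeldin A won't dislodge it, and your isotype looks clean either way because the coating is real CXCL12.

Here is how I would run the harvest.

1. Put brefeldin A in the digestion mix and the following incubation, aiming for roughly four hours combined.
2. Make two tubes per tumor. Stain the surface tube first, then wash, fix and permeabilize it. Stain the total tube after permeabilization. Use one antibody at one concentration with unchanged instrument settings, and prepare a background control for each tube.
3. Take background off each subset's median. Within each tumor, calculate internal = total − surface and surface fraction = surface ÷ total. Compare Ly6C-high with Ly6C-low on the internal value.
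4. Cross-check by saturating intact cells with the same clone, unlabeled, before staining inside. Fixation affects antibody binding, so the arithmetic is only a guide, and neither procedure is a validated correction.
5. Sort both subsets for Cxcl12 qPCR, because even internal chemokine could have been taken up.
6. Assess cancer cells and endothelium too before writing "main source."

You can say both subsets make CXCL12 if both have internal protein backed by transcript. If one carries mostly surface protein and little message, it is probably capturing the chemokine, although it may still make some and you won't know who supplied it.

Unequal capture has been described only in a melanoma model, with the mechanism unresolved, so let your own surface fractions decide. Should you submit before the harvest, say that both subsets stained positive and that the assay does not distinguish synthesis from surface binding.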